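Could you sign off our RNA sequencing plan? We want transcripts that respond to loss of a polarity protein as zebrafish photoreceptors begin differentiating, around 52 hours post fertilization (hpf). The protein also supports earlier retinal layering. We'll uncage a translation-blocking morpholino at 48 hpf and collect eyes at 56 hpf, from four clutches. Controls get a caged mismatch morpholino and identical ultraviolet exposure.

Ultraviolet stress can alter transcription, but your equally irradiated controls account for that.

My concern is how soon you sample after cutting off supply. Preventing new copies of a molecule leaves the old ones working, so downstream responses can trail far behind the switch. Your eyes have been making this protein for layering, and probably will still hold plenty at 56 hpf. You could pay for a nearly empty list of changed genes and infer that transcription ignores polarity.

Move the irradiation to about 30 hpf. Photoreceptor polarity knockdown needs close to a day's head start on differentiation, and even 42 hpf yields little or no structural phenotype. Before making libraries, try 24, 30, 36 and 42 hpf, stain for the protein at 52 hpf, and choose the latest time giving clear depletion with intact layers. Count photoreceptors at that setting, since losing rods will itself shift whole-eye expression, and then collect your four clutches.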